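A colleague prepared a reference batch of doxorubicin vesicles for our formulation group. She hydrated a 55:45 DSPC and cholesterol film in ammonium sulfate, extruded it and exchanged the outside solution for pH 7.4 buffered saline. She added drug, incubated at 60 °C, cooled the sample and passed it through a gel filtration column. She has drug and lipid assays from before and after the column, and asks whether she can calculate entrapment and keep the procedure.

Keep the 60 °C incubation, because it is what lets doxorubicin cross this bilayer in a reasonable time. DSPC is a saturated phospholipid with a transition near 55 °C, and its mixtures with cholesterol are tight enough to maintain an ammonium sulfate gradient during warm loading.

The same step would deserve a challenge if the film had been Span 60, cholesterol and Solutol. Those niosomes take in drug at room temperature, and heat appears to empty their gradient, so they do better unheated in pH 9 Tris. Her film contains neither surfactant. Dropping the temperature would only slow uptake, and raising the pH would expose the drug needlessly to alkali.

She can calculate the result in the ordinary way. Percent entrapment is 100 times the drug-to-lipid ratio after the column divided by the ratio before it. Using ratios corrects for dilution and for vesicles lost on the column. As always, the drug readings should come from fully dissolved vesicles and standards in the same solvent. The procedure can stand as written.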